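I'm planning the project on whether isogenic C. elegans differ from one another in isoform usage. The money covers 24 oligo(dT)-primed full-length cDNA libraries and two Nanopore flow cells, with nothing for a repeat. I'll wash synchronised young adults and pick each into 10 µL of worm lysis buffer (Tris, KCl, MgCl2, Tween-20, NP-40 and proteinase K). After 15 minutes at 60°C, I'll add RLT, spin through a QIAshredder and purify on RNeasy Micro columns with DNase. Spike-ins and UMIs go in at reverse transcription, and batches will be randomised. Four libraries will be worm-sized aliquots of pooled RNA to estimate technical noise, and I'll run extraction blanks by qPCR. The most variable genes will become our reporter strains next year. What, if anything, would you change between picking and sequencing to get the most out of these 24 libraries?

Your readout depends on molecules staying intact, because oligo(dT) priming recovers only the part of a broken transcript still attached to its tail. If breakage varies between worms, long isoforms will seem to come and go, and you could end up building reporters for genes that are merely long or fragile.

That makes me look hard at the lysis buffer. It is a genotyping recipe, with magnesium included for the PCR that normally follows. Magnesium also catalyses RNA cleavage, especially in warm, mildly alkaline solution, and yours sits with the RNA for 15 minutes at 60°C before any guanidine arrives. Would removing the magnesium be enough? I doubt it, because the worm also releases its own RNases as it opens, and proteinase K takes time to destroy them. Any slow, warm digest risks leaving RNA exposed, for a period that may differ with each cuticle. Neither RLT nor a shredder can repair that afterwards. Your spike-ins arrive too late to reveal it, and the pooled aliquots share one extraction, so uneven damage would pass for biological variation.

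I would drop the incubation altogether. Put each washed worm straight into RLT with reducing agent and bead-mill it immediately, since the cuticle may resist guanidine alone. Nucleases are then denatured as they are released. Clear the lysate and continue with your columns and DNase, leaving out the kit's poly(A) carrier, which would compete for your primer.

Before committing any libraries, try the milling on spare worms, using small pools to get enough RNA for an electrophoresis trace. Check integrity as well as yield, because broken RNA can give a perfectly normal concentration.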